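A microbiologist naturally assumes that one colony grew from one cell. Yet Candida yeast lacking the wall-cutting enzyme Cht3 stay attached in rich broth, so a whole cluster makes one colony or one cytometer event. Counts fall and signal per cell rises. Joined units pass as individuals unless something resolves them.

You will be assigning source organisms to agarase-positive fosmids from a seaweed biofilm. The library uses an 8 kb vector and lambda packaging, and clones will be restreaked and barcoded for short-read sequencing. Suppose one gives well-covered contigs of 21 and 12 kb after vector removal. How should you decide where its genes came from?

Any label given to a whole object assumes that it has one origin, and a concealed join spreads that label too far.

- The cell cluster matches the fosmid.
- Each cell matches an insert.
- Inflated signal per cell matches too many genes credited to one organism.

Growth on nutrient-poor agar separates the yeast, for unknown reasons, but regrowing a fosmid will not undo ligation.

The two contigs may be separate inserts alternating with two full backbones in one circle. Short reads merge those backbones, and trimming hides them. At 49 kb, that circle would package normally, so the ordinary insert total proves nothing. Assemble long reads with vector retained, then confirm with an enzyme cutting once per backbone and nowhere else. One fragment indicates one backbone, and two indicate two. Assign taxonomy separately to inserts divided by vector.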